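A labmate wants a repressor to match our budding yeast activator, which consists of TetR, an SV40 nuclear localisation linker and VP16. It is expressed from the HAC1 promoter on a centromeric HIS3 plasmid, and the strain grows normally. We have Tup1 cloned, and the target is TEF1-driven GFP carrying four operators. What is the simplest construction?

Turning an activator into a repressor changes what happens at every place where it binds, so tolerance needn't carry over. Zif268 fused to Tup1 can prevent pickable colonies, probably because its nine-base site recurs near genes that the cell needs.

That explanation requires a site short enough to crop up by accident. Ours is the 19-base TetR operator, for which the expected number of exact chance matches is far below one. More directly, TetR–Tup1 expressed this way allows normal growth.

So the ordinary swap is right, since we already have the binding domain that a yeast repressor should be built on. I'll replace VP16 with Tup1, keep the linker and promoter, pick colonies after two or three days, and measure GFP against the operator-bearing reporter alone.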